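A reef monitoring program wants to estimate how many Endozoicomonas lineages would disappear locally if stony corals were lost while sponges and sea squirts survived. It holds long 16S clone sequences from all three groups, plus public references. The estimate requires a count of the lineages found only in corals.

Count only coral-specific clades recovered within one 16S copy type by likelihood, parsimony, and Bayesian inference alike. Each clone samples one copy, and genomes can carry divergent copies, so pooling can count one symbiont repeatedly. Therefore, type clones and references using recurring differences between copies within complete genomes, then analyze types separately. Roughly a third may fall outside the dominant type. Because methods can still dispute about two-thirds of splits, take their strict consensus. The overcount from pooling is unmeasured, so check whether one genome's copies separate on your unfiltered tree.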